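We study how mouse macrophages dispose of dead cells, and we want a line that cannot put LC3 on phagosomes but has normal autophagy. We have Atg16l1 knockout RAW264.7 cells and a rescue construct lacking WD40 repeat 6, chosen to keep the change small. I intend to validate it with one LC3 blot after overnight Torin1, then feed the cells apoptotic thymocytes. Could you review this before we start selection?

Change the construct to full-length K490A, after confirming the residue numbering in your mouse isoform. This substitution impairs single-membrane lipidation while sparing the Torin1 response.

Your small deletion is likely to be more destructive than losing the entire domain. It breaks a closed, seven-repeat propeller, which can shut down canonical lipidation too and prevent FIP200 binding at a site you never touched. You could then blame poor corpse digestion on phagosomal LC3 when the cells lack both pathways.

1. Make stable lines with equal expression of wild-type protein, K490A and a whole-domain deletion. Keep the knockout, and verify that wild-type rescue resembles parental macrophages, since excess ATG16L1 can inhibit autophagy.
2. Replace the overnight endpoint with Torin1 samples at 0, 1, 3, 6, 12 and 24 hours. Cells lacking the domain can start hours late yet look respectable by morning.
3. Pair each sample with one given a fixed bafilomycin pulse. Flux is loading-normalized LC3-II with the inhibitor minus that without it. Follow p62 as well.
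4. Test resting turnover, which can be poor despite a drug response. Label with azidohomoalanine for 18 hours, chase for two, and measure the label 12 hours later. Compare untreated lines directly, reading greater retention as less degradation.
5. If a line falls short, co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Weak FIP200 or WIPI2 binding with intact ATG5 binding points to recruitment.
6. Feed thymocytes to the validated lines, and confirm that K490A reduces phagosomal LC3 before scoring digestion.

These expectations rest on limited work in human HeLa cells, and other labs find whole-domain removal largely harmless to canonical autophagy. Steps 2 to 4 will show what holds in your macrophages. Include your repeat 6 construct if you want to test that prediction too.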